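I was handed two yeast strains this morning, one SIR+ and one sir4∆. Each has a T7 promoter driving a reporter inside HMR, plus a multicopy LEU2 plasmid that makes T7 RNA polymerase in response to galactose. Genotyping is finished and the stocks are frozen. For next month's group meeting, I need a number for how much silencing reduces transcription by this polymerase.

Almost anyone would begin with galactose overnights, because that seems to remove any worry about induction speed. But I would then be measuring long-term escape. HMR holds off T7 polymerase well at first and gradually lets it through, so I could report two- or threefold for a block that starts at a hundredfold or more.

I'll therefore streak on galactose-free plates and start three cultures of each strain in leucine dropout medium with 2% raffinose at 30°C. Next morning I'll dilute to OD600 0.15, wait for 0.7, save a zero sample and add warm galactose to 2%. I need RNA and protein pellets at 0.5, 1, 2, 4 and 8 hours, topping up with galactose medium to stay near that density.

My number is (reporter/control in sir4∆) divided by (reporter/control in SIR+). I expect to quote the two-hour value, labeled as such, provided the mutant is well induced and SIR+ has barely moved.

I also want a polymerase immunoblot and empty-vector controls, since derepressed HMR makes background RNA. The cDNA gets random primers, because T7 transcripts seem only partly polyadenylated.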